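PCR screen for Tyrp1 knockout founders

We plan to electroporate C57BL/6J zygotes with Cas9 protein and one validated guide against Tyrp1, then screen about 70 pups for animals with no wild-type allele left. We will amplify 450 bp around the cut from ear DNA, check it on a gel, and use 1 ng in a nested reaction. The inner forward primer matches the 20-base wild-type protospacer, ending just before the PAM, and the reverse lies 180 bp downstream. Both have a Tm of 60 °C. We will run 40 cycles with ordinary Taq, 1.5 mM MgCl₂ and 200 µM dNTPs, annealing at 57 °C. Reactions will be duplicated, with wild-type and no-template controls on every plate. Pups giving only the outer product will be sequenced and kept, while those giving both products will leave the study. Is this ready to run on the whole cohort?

Cas9 cuts three bases before the PAM, so your inner primer does put its 3′ end over the edited site. The difficulty is that many edits are insertions or deletions of only a base or two. These leave roughly the first 17 bases paired and change just the last few, sometimes leaving only one mismatch. At three degrees below its Tm, the primer is likely to bind many such alleles, and ordinary Taq extends mismatched ends at a low but real rate.

That rate matters because 1 ng of a 450 bp product is about two billion copies. A perfect match would give a visible band in around ten cycles, and you are running forty. Once a mismatched primer is extended, its descendants match perfectly and amplify at full efficiency. Even very rare mispriming can therefore reach the same plateau as wild type, as could a trace of unedited DNA in an otherwise fully edited pup.

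Your outer gel rules out failed DNA preparations, and the no-template wells should catch general contamination. Neither they nor the wild-type control show that a mutant allele stays negative, and duplicates will repeat the same error. Results differ between labs on how readily small-indel alleles amplify with ordinary Taq and magnesium, but with this much template and this many cycles I think it very likely that many pups with no wild-type allele would give both bands. Since those animals leave without being sequenced, you would lose good founders and might blame the guide.

So no, I would not run it as written. Drop the nested step, Sanger sequence the outer products you are already making for all 70 pups, and decompose the mixed traces against a wild-type trace. That fits on one plate and also distinguishes frameshifts from in-frame changes that may retain function. Keep every pup until its sequence has been read. Because Sanger can miss a minor allele in a mosaic founder, confirm your shortlisted animals by deep amplicon sequencing before calling their ear DNA free of detectable wild type.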